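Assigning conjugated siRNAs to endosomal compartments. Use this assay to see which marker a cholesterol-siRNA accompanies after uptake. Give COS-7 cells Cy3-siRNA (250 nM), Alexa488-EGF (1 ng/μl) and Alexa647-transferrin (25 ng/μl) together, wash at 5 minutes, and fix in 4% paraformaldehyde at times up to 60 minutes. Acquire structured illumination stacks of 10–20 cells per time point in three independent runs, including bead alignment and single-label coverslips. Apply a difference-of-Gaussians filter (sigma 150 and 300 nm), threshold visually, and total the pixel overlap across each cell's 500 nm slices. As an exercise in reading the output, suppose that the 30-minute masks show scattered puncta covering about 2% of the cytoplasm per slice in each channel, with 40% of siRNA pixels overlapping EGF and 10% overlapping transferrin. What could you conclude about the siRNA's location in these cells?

The first thing I'd weigh is chance overlap. With each marker covering 2% of the cytoplasm, randomly placed siRNA would overlap it by about 2%, so EGF is enriched roughly twentyfold and transferrin fivefold. Crowding could raise that baseline, but reaching 40% would require confining the puncta to about a twentieth of the cytoplasm. Yours are scattered and scored slice by slice. Visual thresholding could move the percentages, but is unlikely to create that excess, and your controls cover bleed-through and misalignment.

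I'd also consider what the markers represent after a 25-minute chase. EGF should mainly be in maturing and late endosomes, while much of the transferrin has recycled out. Because both masks cover equal areas, a smaller transferrin target doesn't explain the fourfold difference, although this time point cannot exclude earlier passage together.

You can conclude that, at 30 minutes, punctate siRNA preferentially occupies EGF-containing endosomes, consistent with the degradative route, with a smaller, above-chance association with transferrin compartments. The percentages describe masked area rather than siRNA amount, since filtering removes diffuse signal and thresholding discards intensity. Between 50% and 60% of that area overlaps neither marker and remains unassigned.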